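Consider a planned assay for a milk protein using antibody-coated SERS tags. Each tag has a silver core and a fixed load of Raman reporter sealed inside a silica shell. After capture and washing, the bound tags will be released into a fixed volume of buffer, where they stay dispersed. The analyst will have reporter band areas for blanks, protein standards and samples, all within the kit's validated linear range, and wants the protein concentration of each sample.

Let N be the number of tags in the observed volume and s the average signal from one tag. Dispersed tags contribute independently, so the band area is I = b + sN, where b is the background. Within the kit's linear range, the number of recovered tags is proportional to the protein concentration c. Writing N = kc gives I = b + skc.

The question is whether s depends on c. When an analyte adsorbs directly on an exposed colloid, the signal need not keep rising with dose. Berberine on hydroxylamine-reduced silver without an aggregating agent, for example, peaks near 1 µM and is weaker at 10–100 µM. Such measurements call for a concentration scan and closely spaced dilutions of unknowns.

In this assay the silica seals in both metal and reporter. The protein cannot change reporter coverage or hotspots, so s is constant and more tags give more signal.

Use the normal calibration. Fit the standards to I = b + mc, calculate c = (I − b)/m for each sample, and multiply by any sample dilution factor.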